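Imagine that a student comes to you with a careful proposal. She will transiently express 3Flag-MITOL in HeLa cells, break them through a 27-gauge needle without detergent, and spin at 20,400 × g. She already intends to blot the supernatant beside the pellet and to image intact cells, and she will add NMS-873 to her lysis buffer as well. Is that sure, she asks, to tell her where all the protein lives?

Tell her that the plan is right, but that it cannot promise to place every molecule. She should expect mitochondrial staining under the microscope and, from the same culture, a prominent band in the so-called cytosolic fraction. MITOL crosses the membrane four times, and still a substantial share of it fails to come down in this experiment.

Will her inhibitor prevent that? No. The band is there with 10 µM NMS-873 in the buffer, and it hasn't been shown that the drug even reduces it. Will the extra lane help? Certainly, because it measures what someone looking only at pellets would throw away. But it cannot tell her where that material came from. Perhaps it detached during handling, or perhaps it rides on membranes too light to sediment.

That is why she needs the microscope, which shows location in cells that were never homogenized. Notice its limit, though. When Tom70 is depleted and nearly all MITOL goes into the supernatant, the staining is dispersed and faint. A smaller dispersed pool could therefore go unseen.

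So here is what she does. First, she fixes a coverslip from the same transfection and stains for Flag and Tom20, with untransfected cells for background. Second, she homogenizes the other cells, removes nuclei, and runs her spin for 10 minutes. Third, she loads pellet and supernatant from equal numbers of cells and probes for Flag, Tom20 and LDH. Fourth, she divides the supernatant Flag signal by the total in both lanes. Finally, she compares that figure with the images.

She should go ahead. Unless those images show convincing diffuse signal, she reports mitochondrial localization together with the measured unpelleted share, and she makes no claim of a cytosolic pool.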